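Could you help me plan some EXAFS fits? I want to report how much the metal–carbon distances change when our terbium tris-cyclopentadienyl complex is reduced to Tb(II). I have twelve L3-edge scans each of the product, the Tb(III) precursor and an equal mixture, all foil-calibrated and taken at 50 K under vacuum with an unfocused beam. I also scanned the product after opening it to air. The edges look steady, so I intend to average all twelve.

First establish which scans actually represent Tb(II), because averaging in oxidized material will bias your distances. Your product is 4f⁸5d¹, so oxidation moves its white line, the main peak, by only 0.2–1 eV. An apparently steady edge can hide that.

Take d²μ/dE² of each normalized scan on a shared grid, smoothing them all equally and only enough to reproduce the precursor's shoulder. It appears as a separate minimum 2–3 eV below the white-line maximum. Expect it to be weaker in your mixture and missing from intact product.

Compare your early and late scans, and keep those lacking the minimum, provided both references show it at comparable noise. Confirm that their peak sits slightly below the precursor's and that air moved it to the trivalent position. Air may not restore the shoulder, since other products can form.

Then average the accepted scans and fit product and precursor consistently. Describe the distances as belonging to predominantly divalent material. This check has no established detection limit, and bounding residual Tb(III) would take a mixture series.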